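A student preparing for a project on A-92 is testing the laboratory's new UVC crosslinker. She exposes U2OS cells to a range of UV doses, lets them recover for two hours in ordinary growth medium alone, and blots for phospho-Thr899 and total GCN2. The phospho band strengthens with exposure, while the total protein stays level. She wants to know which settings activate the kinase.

**When can Thr899 give the wrong impression?**

During A-92 titration, it may persist although eIF2α phosphorylation is blocked, which encourages overdosing. Laboratories disagree about this, so check both signals whenever you introduce the inhibitor.

**Does that concern affect her blot?**

It does not, because her cells received no inhibitor. She is measuring activation by a stimulus, which Thr899 reports well.

**How should she proceed?**

She should divide phospho-GCN2 by total GCN2, compare each exposure with unirradiated cells, and choose a setting that gives a clear, reproducible increase.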